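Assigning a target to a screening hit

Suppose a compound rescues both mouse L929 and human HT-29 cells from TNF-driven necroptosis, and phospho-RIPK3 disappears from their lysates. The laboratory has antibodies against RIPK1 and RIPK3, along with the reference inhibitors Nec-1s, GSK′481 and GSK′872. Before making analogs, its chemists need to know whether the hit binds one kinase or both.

Decide RIPK3 binding with recombinant mouse and human kinase domains, and obtain them at the start. The tempting alternative, a cellular thermal shift assay (CETSA), lacks a dependable RIPK3 control. GSK′872 stabilizes and inhibits the purified domain, yet its cellular curve overlaps with vehicle in both species. A dual inhibitor can thus appear RIPK1-selective. Lost phospho-RIPK3 is equally ambiguous, because RIPK1 acts upstream.

Begin with a dye-based melt. Combine roughly 6–12 µg of protein with SYPRO Orange in 25 µl. Test the hit in threefold steps down from 30 µM, alongside vehicle and 30 µM GSK′872, warming at 1 °C per minute from 25 to 80 °C. Cut each trace after its maximum and take the midpoint of a Boltzmann fit as Tm. Fit the increase over vehicle to ΔTm = ΔTmax × C/(K + C), where C is concentration. The apparent affinity K may exceed the enzymatic IC50 by more than tenfold.

Next, verify the outcome by ATP-site competition or an ADP-detection kinase assay. Starting conditions for ADP detection are four hours with 10 µM ATP and either 10 nM RIPK3 or 200 nM RIPK1. Wells containing 1 µM GSK′872 represent fully inhibited RIPK3. A hit that neither stabilizes nor inhibits RIPK3 probably misses its kinase domain, as long as the reference worked in each assay.

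Finally, use CETSA to establish RIPK1 engagement in cells. Give 20 µM compound for an hour, heat for three minutes across 44–52 °C and blot the soluble fraction. Nec-1s is the mouse control and GSK′481 the human one. If RIPK3 is also probed, begin at 49–57 °C for mouse or 45–53 °C for human, recenter on the vehicle curve and draw no conclusion from an absent shift.

Why GSK′872 fails in CETSA is unknown, and the evidence comes from few cell lines and replicates. Another ligand that reproducibly shifts RIPK3 in your cells could serve as a control.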